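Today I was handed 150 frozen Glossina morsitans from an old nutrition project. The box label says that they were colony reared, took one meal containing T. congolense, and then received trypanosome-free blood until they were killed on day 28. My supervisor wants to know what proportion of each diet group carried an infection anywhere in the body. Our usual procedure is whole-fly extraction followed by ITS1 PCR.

Could a positive just be leftover food? With wild flies it could, since swallowed trypanosome DNA reportedly persists for up to eight days in abdomens and only one in heads. There I would extract just the head and proboscis.

These flies last swallowed parasites four weeks before death, well beyond even that tentative window. A positive therefore points to an established infection, and dropping the abdomen would lose midgut infections I have been asked to count. I will extract whole flies, include blanks, and compare the proportions positive.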